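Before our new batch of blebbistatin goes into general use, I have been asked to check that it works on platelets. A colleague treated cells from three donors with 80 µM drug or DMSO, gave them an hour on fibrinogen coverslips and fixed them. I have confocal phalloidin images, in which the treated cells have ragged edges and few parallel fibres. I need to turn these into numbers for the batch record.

Would I need nanoscale packing measurements? Those matter with mild inhibition, when enough myosin activity remains to keep platelets looking normal. This test used 80 µM, which should inhibit myosin almost completely, and the change is already visible. Confocal morphology will do.

I will code the files, score actin alignment and nodules, and calculate circularity as 4π times area over perimeter squared. Then I will compare drug with DMSO within each donor. Consistently lower alignment and circularity will support passing the batch. I will not require a smaller spread area, since that survives strong inhibition.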